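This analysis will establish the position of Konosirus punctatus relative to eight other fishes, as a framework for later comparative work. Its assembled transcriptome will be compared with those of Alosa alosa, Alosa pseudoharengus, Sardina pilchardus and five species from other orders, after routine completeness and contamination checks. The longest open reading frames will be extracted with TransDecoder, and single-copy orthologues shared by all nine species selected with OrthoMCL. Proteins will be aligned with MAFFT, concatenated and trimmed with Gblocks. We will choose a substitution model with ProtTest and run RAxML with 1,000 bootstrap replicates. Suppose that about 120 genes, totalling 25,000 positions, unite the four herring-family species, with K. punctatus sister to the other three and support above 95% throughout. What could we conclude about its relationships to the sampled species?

OrthoMCL groups proteins by sequence similarity, without reference to a species tree. Requiring one copy in all nine species discards genes that are missing, duplicated or represented by several isoforms, so a yield of about 120 is unsurprising. For this selection to dictate the position of K. punctatus, the retained genes would have to carry very little signal or share a bias towards the same wrong grouping. The filter mainly favours conserved, widely expressed genes, which gives no particular pairing an obvious advantage, and occasional misassigned paralogues are unlikely to agree across 25,000 positions. That length is ample for separating these few genera, and grouping Alosa with Sardina agrees with their accepted classification.

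We will therefore read the tree as strong support that the four herring-family species form a clade relative to the other five fishes, and that the two Alosa species and S. pilchardus are more closely related to one another than to K. punctatus. Later comparisons will treat K. punctatus as their sister lineage among the species sampled.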